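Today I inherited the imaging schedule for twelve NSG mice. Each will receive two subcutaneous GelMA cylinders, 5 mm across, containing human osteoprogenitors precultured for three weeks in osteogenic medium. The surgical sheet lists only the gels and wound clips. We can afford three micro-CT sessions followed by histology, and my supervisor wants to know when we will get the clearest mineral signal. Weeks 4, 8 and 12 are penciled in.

The first thing I look for is BMP-2, and the sheet has none. That changes the calendar. It feels natural that existing mineral would seed more, but without an osteoinductive factor it can show for three weeks and be resorbed after about five. The penciled dates could all miss the useful period. Any published growth curve I borrow must come from implants that also lacked BMP-2.

So I will scan at weeks 1, 2 and 3 and harvest straight after the last scan, without counting on growth. To help early visibility, I will give a supersaturated calcium and phosphate treatment for the first three days of induction and check the cylinders by CT before surgery. That check tells me nothing about persistence.

I cannot promise a peak week, since little evidence exists and donors vary. A small pilot, scanned weekly through week 5 with one threshold and a hydroxyapatite phantom, should settle our endpoint. I will track retention as mineralized volume times mean density, divided by the same product at baseline.

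If my supervisor needs late measurements, we must add BMP-2 at implantation.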